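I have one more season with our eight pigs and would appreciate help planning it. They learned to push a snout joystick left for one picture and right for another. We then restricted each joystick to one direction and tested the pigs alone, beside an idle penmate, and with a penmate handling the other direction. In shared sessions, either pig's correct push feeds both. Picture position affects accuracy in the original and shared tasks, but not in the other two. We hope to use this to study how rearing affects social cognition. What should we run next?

Begin by establishing whether the pigs understand that one picture now means "do nothing". Their training always required a push. A pig that keeps pushing scores 50% on balanced compatible and incompatible trials, so both controls would show zero regardless of its spatial bias. That alone can produce a significant interaction with condition.

1. Go through the existing logs for every pig and condition, including the shared and idle-penmate sessions. Tabulate accuracy, the push rate for its own picture (H), and the push rate for the other (F). With equal frequencies, accuracy = (H + 1 − F)/2. Rates that are both near one mean the control failed. Pigs that already withhold selectively need no retraining.
2. Otherwise, devote the season first to withholding. Show pictures centrally, start with trials on which errors are impossible, and then permit mistakes. Feed for correct pushes and correct waits.
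3. Raise the waiting time gradually from about one second to the full test window. Require 80% correct in two consecutive 40-trial blocks before each increase.
4. Open every session with a refresher requiring eight correct out of ten, and confirm that H stays well above F during testing.
5. Run solo sessions with and without food for waiting, in counterbalanced order. The rewarded version matches your shared task, where a pig eats on its partner's turn.
6. Collect the other conditions again and compare compatibility effects using a binomial mixed model with pig as a random effect.

If the effect now appears alone, it needs no partner. A directional push is itself spatial, so consider a single button, although that explanation is untested and earlier training could also carry over. If the effect remains confined to shared sessions, add a matched nonsocial control for spatial referencing.

The evidence for retraining is slim, comes from primates, and sits among mixed findings, so compare your own solo effects before and after. If the controls failed and time runs out, report that the data cannot establish co-representation, which leaves open whether pigs have it.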